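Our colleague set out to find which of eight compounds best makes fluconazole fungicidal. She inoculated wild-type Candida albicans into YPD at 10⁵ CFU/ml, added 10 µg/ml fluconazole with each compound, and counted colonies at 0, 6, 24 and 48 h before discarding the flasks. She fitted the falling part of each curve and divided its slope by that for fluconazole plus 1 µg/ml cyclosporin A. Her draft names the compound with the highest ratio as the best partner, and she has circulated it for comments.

The draft identifies the fastest starter, but choosing the best partner requires viable counts at 72 h. Fluconazole plus cyclosporin A can look strong at 24 h and be proliferating two days later, while a partner that merely ties it early keeps counts at the detection limit. Fitting only the decline discards any sign of recovery, and stopping at 48 h can miss it altogether. I recommend the following repeat.

1. Keep the same inoculum and run replicates with untreated and single-drug controls. Retain cyclosporin A as the early benchmark, and add fluconazole plus 15 µg/ml brefeldin A for sustained killing.
2. Read the fluconazole-only MIC at 24 and 72 h. An increase greater than twofold confirms that the strain shows tolerance.
3. Sample every flask at 0, 24, 48 and 72 h, even if its previous plates were blank.
4. Wash the cells and spread them on drug-free agar. Include 100 µl undiluted for a limit of 10 CFU/ml, with a wide dilution range on the later days.
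5. Rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). This is the essential change. Use three logs as the fungicidal threshold, since beating a regrown cyclosporin culture proves little.
6. List 24 h killing and rebound separately. Rebound is log₁₀(CFU at 72 h) − log₁₀(lowest CFU), judged against replicate variation.
7. Score undetectable cultures as tied, and try larger plated volumes or lower partner doses to separate them. Continue longer if the order is still changing.
8. Confirm the leaders in a 72 h dose matrix. Resuspend each well, spot 2 µl onto drug-free agar and incubate for 24–48 h, remembering that small spots miss sparse survivors.

The evidence for regrowth is limited and its cause is unsettled, so her own benchmark curves will be a useful check. The revised draft should claim neither sterility nor efficacy in animals.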